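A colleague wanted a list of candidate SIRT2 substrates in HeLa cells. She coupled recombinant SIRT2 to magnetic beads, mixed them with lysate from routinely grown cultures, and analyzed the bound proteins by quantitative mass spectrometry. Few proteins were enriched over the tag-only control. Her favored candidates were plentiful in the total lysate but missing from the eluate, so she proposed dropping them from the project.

It is too early to drop them. Enzymes often hold substrate more tightly than product, and the cells' own sirtuins may have removed the acyl groups that her beads would recognize. A protein can therefore be plentiful and bind poorly. Harsher extraction or an inhibitor in the lysis buffer cannot put those groups back.

She should give the living cultures 10 mM nicotinamide for 24 hours and grow vehicle controls beside them, adjusting the exposure against viability and the candidates' abundance and acylation. Both cold lysates then go onto SIRT2 and tag-only beads without added NAD⁺. For each protein, she should divide the bound signal by that lysate's own input and look for a rise with treatment. Immunoprecipitating promising candidates and probing for several acyl groups will show whether modified protein accumulated.

Support for this approach is qualitative and limited to one enzyme and substrate, so her paired samples must show whether it helps here. Because nicotinamide inhibits sirtuins broadly, any hit still needs a direct deacylation assay with SIRT2.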